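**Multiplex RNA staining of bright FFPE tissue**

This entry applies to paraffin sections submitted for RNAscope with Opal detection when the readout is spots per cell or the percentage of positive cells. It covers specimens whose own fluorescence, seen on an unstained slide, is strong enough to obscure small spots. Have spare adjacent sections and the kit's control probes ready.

1. Pretreat as normal, including the kit's peroxide block, but do not photobleach yet. Alkali at this stage probably damages RNA, and the weaker staining leads to undercounts.
2. Hybridize, complete AMP1–3 and rinse in PBS. Once assembled, the amplification trees endure bleaching well enough for spot counting.
3. **Bleach now, before the first HRP reagent.** Use a clear dish of fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, with slides flat over a white lightbox for 30 minutes. This timing matters most, because the probes have already bound and there is no dye to destroy.
4. Rinse well in sterile deionized water, then wash buffer, because residual bleach may impair HRP.
5. Develop each channel, add any antibodies, counterstain and mount. All fluorophores thus escape the bleach.

Validate each new tissue first, as this order has not been shown to preserve every spot. Image PPIB and dapB controls identically, with and without bleaching. Accept reduced background with stable PPIB counts and clean dapB. Shorten step 3 if counts decrease.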